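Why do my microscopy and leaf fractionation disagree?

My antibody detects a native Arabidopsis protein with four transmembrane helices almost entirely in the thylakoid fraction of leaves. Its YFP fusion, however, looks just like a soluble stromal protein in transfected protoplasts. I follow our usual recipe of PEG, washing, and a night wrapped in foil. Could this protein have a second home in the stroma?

**Best answer:** Suspect the foil first. Without light, chloroplasts keep importing protein, but its onward trip to the thylakoids can stop.

Divide freshly transfected cells in W5 between a wrapped plate and one under growth lights. Give both 12 hours at 22 °C, timed to the donor plants' day, and run a stromal marker alongside. If light brings your fusion onto chlorophyll while the marker remains separate, take the destination from the unwrapped plate. This behavior is documented for just one protein and its truncations, so that comparison is your test.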